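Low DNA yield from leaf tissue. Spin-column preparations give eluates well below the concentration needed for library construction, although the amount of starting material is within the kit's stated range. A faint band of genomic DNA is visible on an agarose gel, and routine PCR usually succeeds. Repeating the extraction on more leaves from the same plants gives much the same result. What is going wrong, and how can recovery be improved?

The likeliest cause is incomplete disruption and lysis of the tissue. A faint genomic band and successful PCR suggest that the DNA is usable but scarce, and the repeatability points to the method or leaf type.

1. Grinding may be insufficient. Grind to a flour-like powder in liquid nitrogen, add buffer before it thaws, and disperse all clumps. For grasses or SDS-based kits using 65°C lysis, try extending this to 20 to 30 minutes with occasional mixing.

2. The leaves may be old or rich in interfering compounds. Mature leaves contain less DNA per milligram, and polysaccharides or phenolics can overwhelm a column even within the stated range. Use about 50 mg of young, expanding leaf. Increase buffer volumes proportionally for viscous lysates, and add 1 to 2% PVP if they turn brown.

3. Elution may be incomplete. Spin the membrane dry, apply 50 µL of elution buffer warmed to 65°C, and wait five minutes before spinning. Passing the eluate through again improves recovery without dilution.

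4. Binding or washing conditions may be wrong. Confirm that ethanol was added to the concentrates and that the binding buffer matches the recovered lysate volume.

5. With the CTAB-based Norgen kit, 65°C lysis can lower recovery from young leaves of eudicot crops, especially cucurbits, possibly because heat releases polysaccharides that hinder binding. Try ten minutes at about 25°C instead. The benefit depends on species and kit, so compare both temperatures on equal portions of one powder before switching.

To distinguish the other causes, extract 25, 50 and 100 mg of one thoroughly ground sample alongside an easy control, such as young spinach. Elute each column twice into separate tubes and measure by fluorometry. A poor control implicates the reagents or handling, while equal or better yield from less tissue indicates overloading. Improvement over earlier preparations at the same input implicates grinding, and a richer second eluate indicates poor elution.

If yields stay low, use a CTAB extraction with chloroform on 0.5 to 1 g of tissue, adding a sorbitol prewash for mucilaginous leaves.

Existing eluates may already contain enough total DNA. Pool those from the same plant, concentrate with 1.8 volumes of SPRI beads, and elute in 15 to 20 µL.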